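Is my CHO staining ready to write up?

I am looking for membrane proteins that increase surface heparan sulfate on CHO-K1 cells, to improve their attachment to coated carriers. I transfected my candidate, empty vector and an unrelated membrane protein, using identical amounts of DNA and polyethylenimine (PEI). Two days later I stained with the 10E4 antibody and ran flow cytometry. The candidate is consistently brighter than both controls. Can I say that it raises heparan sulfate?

Repeat the comparison with a delivery reagent that you have shown leaves the staining unchanged, and include untreated cells.

PEI binds heparan sulfate (HS) proteoglycans and promotes their internalization, so both your controls may be depleted. A candidate that merely slows this loss will look brighter than either, even if it does nothing to resting HS. Equal PEI doses cannot reveal that.

1. Transfect all three plasmids with Lipofectamine as your primary comparison, and run the same three with PEI alongside. Leave some wells untreated.
2. Harvest everything together without trypsin, which cleaves proteoglycans, and stain with 10E4.
3. Compare each empty-vector sample with untreated cells before looking at the candidate. Cationic lipids can engage proteoglycans too, so if Lipofectamine shifts the signal, try electroporation or stable inducible expression.
4. Check that the candidate reaches similar surface levels with both reagents, using a probe that does not bind HS.
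5. Subtract background from each median fluorescence and calculate R = candidate / empty vector for each reagent. Estimate reagent dependence as log(R with PEI) − log(R with lipid), with a confidence interval across independent transfections.

If the candidate raises staining with both reagents and also exceeds untreated cells, you have support for higher resting HS. If it does so only with PEI, bringing the signal back toward the untreated level, it is probably protecting against the loss. Report that as PEI-dependent, and do not count on extra HS in a stable line grown on carriers long after transfection. Any claim about endocytosis needs a direct internalization assay, because shedding or epitope masking can also reduce staining.

PEI-driven uptake has independent support, but the evidence for protection is largely qualitative and limited to one protein in one human cell line. Your untreated wells will show how much signal CHO cells lose at your dose and harvest time.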